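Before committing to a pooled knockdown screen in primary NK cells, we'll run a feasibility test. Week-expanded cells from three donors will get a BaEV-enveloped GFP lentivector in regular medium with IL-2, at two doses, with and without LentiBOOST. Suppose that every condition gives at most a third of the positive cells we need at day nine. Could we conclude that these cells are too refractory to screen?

All your conditions share the same base liquid. A ceiling seen across several treatments can come from whatever they hold constant, and when particles must bind to cells, that includes the physical properties of the fluid between them.

Regular medium has a viscosity near 0.8 centipoise (cP), whereas BaEV transduction of NK cells is best near 3 cP, possibly because vector stays at its receptor longer. The difference is roughly five- to eightfold for a reporter, more than commercial enhancers provide, and could cover your shortfall. You could therefore conclude only that delivery is inadequate in thin medium, and stopping there might discard a workable screen.

Add wells with methylcellulose calibrated to a final 3 cP at 37°C, plus one viscosity on either side, as excess thickening loses ground. Omit LentiBOOST from these, since it offers no further benefit. Wash after 24 hours, an exposure with no detectable cost to viability, and count live positive cells on day nine. If nothing improves, verify the final viscosity and BaEV receptor expression before calling the cells refractory.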